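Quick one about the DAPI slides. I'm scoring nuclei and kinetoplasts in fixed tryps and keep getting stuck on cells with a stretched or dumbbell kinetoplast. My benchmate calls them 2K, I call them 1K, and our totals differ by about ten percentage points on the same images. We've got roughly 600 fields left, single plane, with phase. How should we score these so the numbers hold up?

Count them as 1K, but give them their own category. A stretched or dumbbell kinetoplast is still replicating or segregating, so the usual convention reserves 2K for two clearly separate bodies. Score 1K1N, 1Kd1N (d for dividing), 2K1N, 2K2N and other, which lets you pool or compare categories later without recounting.

Write down the rule that 2K requires a dark gap with no DAPI bridge, judged at fixed zoom and contrast. Use phase to confirm that both spots lie in one cell. A single plane won't resolve everything, so log blurred or overlapping cells as unscorable and report that fraction for each sample.

Before tackling the rest, make a sheet of agreed examples, then independently score the same 100 to 200 cells. Compare cell by cell, since matching totals can hide disagreements, and aim for at least 90% agreement. If you fall short, take a line profile in Fiji and agree on a cutoff, such as a dip below half the dimmer peak after background subtraction.

Then blind the filenames, divide every condition between you, and both score a shared 10%. Rescore the earlier images under the same rule. You may not need all 600 fields, as 200 to 300 cells per sample per replicate, from randomly chosen fields, is usually enough unless you're chasing rare classes.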